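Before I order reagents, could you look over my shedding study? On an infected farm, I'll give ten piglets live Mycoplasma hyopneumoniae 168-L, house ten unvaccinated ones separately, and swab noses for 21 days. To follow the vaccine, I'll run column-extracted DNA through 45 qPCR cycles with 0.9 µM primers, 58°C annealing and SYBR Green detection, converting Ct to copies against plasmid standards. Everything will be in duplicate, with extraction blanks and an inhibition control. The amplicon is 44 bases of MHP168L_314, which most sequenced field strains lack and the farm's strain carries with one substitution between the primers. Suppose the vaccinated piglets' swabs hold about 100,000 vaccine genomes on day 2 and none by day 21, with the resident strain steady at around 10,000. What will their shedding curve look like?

The swab collects both vaccine and resident organisms, and the column recovers their DNA with similar efficiency. Collection and extraction losses lower both counts without separating them. Because the farm strain carries the target with both primer sites intact, both templates then amplify essentially equally.

The decisive step is detection. SYBR Green reports double-stranded DNA regardless of an internal substitution, so Ct reflects the sum of the strains. The resident contributes only about 9% on day 2, but all the signal by day 21. Extraction blanks and the inhibition control will look normal. The substitution may shift the melting temperature slightly, but this does not correct the Ct.

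The curve will therefore fall from about 110,000 copies to a plateau near 10,000, before recovery losses, a change of roughly 3.5 cycles. It will falsely suggest persistent vaccine shedding. Unvaccinated piglets carrying the resident strain will also test positive, which could be mistaken for vaccine spread.

Before ordering, the assay should be changed to a target absent from the farm strain, or to a short allele-specific MGB or LNA probe spanning the substitution. Either needs validation against farm-strain DNA alone and mixtures containing small amounts of vaccine.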